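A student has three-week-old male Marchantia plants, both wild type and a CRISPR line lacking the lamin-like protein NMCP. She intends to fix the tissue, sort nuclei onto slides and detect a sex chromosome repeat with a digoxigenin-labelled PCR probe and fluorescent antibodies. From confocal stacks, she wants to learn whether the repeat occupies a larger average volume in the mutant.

Consider how a nucleus enters her dataset. Its DNA must denature, and the probe and antibodies must reach the target. Formaldehyde crosslinks may hinder these steps, although that mechanism is untested here.

Let f(v) be the true distribution of locus volumes, and p(v) the probability of detection. Then:

Observed distribution = f(v) × p(v) / D,

where D is the overall fraction detected. When D approaches one, little is missing. When D is low, the visible loci may be unrepresentative.

Crucially, p depends on genotype and fixation together. Routine fixation can leave wild type bright and an NMCP knockout blank, despite the repeat's abundance. Optimizing on wild type therefore cannot establish D for the mutant.

It follows that she should fix lightly and measure D in both. She should start at 0.1% formaldehyde, which is 125 µL of 16% stock in 20 mL total, and compare 0.3% and 1% at equal time and temperature. The starting value rests on qualitative evidence from one repeat. She then adopts one concentration that keeps D high and similar, nuclei intact and the wild-type locus compact and peripheral, and reports D beside the volumes.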